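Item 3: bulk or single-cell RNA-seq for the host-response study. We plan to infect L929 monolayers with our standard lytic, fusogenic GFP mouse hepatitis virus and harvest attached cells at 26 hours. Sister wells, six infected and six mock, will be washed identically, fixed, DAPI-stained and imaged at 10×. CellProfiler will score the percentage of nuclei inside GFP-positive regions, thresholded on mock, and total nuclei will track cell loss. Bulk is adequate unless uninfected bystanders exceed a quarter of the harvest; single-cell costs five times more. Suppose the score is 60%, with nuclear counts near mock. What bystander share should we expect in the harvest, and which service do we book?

The imaging pipeline counts DAPI-stained nuclei and asks whether each lies within green fluorescence. A score of 60% therefore means that 40% of attached nuclei lack detectable GFP. For that to mean 40% bystanders, the imaged wells must represent the harvest, the mask must follow the fluorescence, and a dark nucleus must belong to a living, uninfected cell.

The first two links are reasonably secure. Identical washing leaves comparable attached populations, six wells cover sampling noise, and the mock threshold controls autofluorescence. Fusion would distort a count of cells, but counting nuclei weights each syncytium roughly by the cells it absorbed. Near-mock counts also argue against wholesale detachment.

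The third link has not been shown. Soluble GFP stays in a cell only while its membrane is intact. By 26 hours, a lytic virus may have ruptured whole syncytia, releasing their GFP while leaving nuclei attached and stainable. Such remnants would count as bystanders and would also keep the nuclear total near mock, so that total cannot exclude them. Recently infected cells that have not yet accumulated GFP would be misread in the same direction.

These errors could change the purchase. If 25 of every 100 nuclei were dark remnants contributing little RNA, the intact population would contain 15 bystanders among 75, or 20%. With no remnants or early infections, the same score would mean 40%. Those cases fall on opposite sides of the cutoff, and the planned images cannot reliably separate them.

The bystander share is thus at most about 40%, and possibly well below a quarter. Booking should wait for one set of sister wells given a fixable dead-cell dye before fixation and then stained for viral nucleocapsid. Among nuclei in intact cells, the fraction lacking both GFP and nucleocapsid is the figure to use. If it is a quarter or less, book bulk. If it is higher, book single-cell, which is then justified by the need to resolve bystanders, although large syncytia will be poorly captured.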